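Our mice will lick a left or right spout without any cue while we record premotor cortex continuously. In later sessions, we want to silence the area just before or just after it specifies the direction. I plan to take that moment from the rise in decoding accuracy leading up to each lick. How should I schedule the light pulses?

That rise cannot set your schedule by itself. A sluggish random walk that forecasts nothing also becomes decodable early when aligned to the actions it triggers. How much of a cortical rise comes about this way remains open.

Take regularly spaced windows of past activity and decode the next lick on held-out blocks, never selecting or grouping windows by time to the lick. If this beats a baseline without neural data, claim prediction and try triggering light from that decoder. Otherwise, report classification only, and deliver pulses at random times without calling them before or after the decision.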